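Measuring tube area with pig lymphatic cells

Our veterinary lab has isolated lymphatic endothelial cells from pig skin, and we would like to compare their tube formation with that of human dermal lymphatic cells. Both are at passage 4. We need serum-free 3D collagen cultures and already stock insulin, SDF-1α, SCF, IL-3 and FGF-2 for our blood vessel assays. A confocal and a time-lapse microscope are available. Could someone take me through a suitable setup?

Best answer: The most important choice is to add four drugs at the first feeding. With just your blood vessel factors, human dermal lymphatic cells produce mostly cords, which look as though they unravel with time. You would be comparing the pig cells against a failing reference.

1. Prepare Medium 199 containing Reduced Serum Supplement II, which provides insulin. Add FGF-2 to 50 ng/mL and bring IL-3, SCF and SDF-1α to 40 ng/mL apiece. Reserve some for factors-only controls for each species.
2. To the remainder, add forskolin to 10 µM and IBMX to 100 µM, which increase cyclic AMP. Add the p38 inhibitor SB239063 and the HDAC6 inhibitor tubacin to 10 µM apiece. The aim is to counter contraction and regression, although neither is a proven cause of the failure. The human cells need no VEGF-C or phorbol ester.
3. Disperse each cell type at 2 million/mL in 2.5 mg/mL collagen I, staying within passages 3–9. Let the gels set for 30 minutes, then feed straight away.
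4. Begin recording at seeding, because an endpoint picture cannot tell you whether a network collapsed or never existed.
5. Give each well a fresh change of its own medium at 48 hours. Drug-treated human cells should show internal vacuoles, open lumens and branched networks by 48–72 hours.
6. Fix at 72 hours and label CD31 with antibodies validated for each species. Look for real lumens in confocal cross-sections, and record tube area at the same preselected coordinates in every well.

This recipe comes from one laboratory, backed mainly by pictures and movies. It is not established for other lymphatic sources or for longer cultures, so treat the pig arm as a pilot. Poor pig networks could mean the medium does not suit them, especially if your cytokines are human. Nobody has established that every drug is required either, so leave them out singly before trimming the mixture.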